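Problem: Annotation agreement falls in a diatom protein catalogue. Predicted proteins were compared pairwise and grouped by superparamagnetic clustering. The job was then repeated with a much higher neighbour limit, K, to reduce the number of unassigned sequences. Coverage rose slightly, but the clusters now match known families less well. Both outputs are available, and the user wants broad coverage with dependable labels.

Count errors separately for proteins clustered in both outputs, newly included and dropped. Extra edges can disrupt existing families even when new members are mostly right, so deleting newcomers may achieve little. Support for this explanation is limited, which makes your own counts essential.

If existing assignments worsened, increase K through 2, 6, 20, 64 and all neighbours. After each temperature scan, fix the membership of clusters that melt without subdividing. Pass one central representative per cluster, plus unassigned proteins, to the next round. Check early groups, because their mistakes will persist.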